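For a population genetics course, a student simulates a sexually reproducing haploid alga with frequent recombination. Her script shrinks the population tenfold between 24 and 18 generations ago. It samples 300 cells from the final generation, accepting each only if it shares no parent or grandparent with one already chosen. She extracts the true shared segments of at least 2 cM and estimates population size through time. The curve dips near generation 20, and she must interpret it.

She should keep her sample and settings and report the dip as the programmed bottleneck.

**1. When would a dip at this position be suspect?**

It would be suspect if the sample held immediate relatives. Their segments, younger than 1.5 generations, can partly generate such a dip in IBDNe without any calling error. Excluding those segments greatly reduces it in simulations, but is difficult in field data, where ages are unknown. A higher length cutoff keeps them and harms older estimates.

**2. What rules that cause out here?**

All her cells come from one generation, and none share a parent or grandparent. Every common ancestor is therefore at least three generations back, so an age filter would remove nothing. Further pruning could only discard useful sharing and might inflate recent estimates.

**3. How should she finish the exercise?**

She should overlay the estimate and its bootstrap intervals on the scripted history, which independently establishes the event, and expect some smoothing of its edges. Labs report mixed results on how these curves behave, so she should check that hers holds across several random seeds.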